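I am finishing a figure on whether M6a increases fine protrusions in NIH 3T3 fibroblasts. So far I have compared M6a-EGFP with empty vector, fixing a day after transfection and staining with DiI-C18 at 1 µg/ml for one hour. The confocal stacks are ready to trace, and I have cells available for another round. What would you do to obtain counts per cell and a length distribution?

I would use that extra round to add a tagged control and measure EGFP. M6a induces very narrow tubules that DiI may label only partway or miss altogether. Your present comparison could therefore make the effect look too small, even though both groups received the same stain. Phalloidin would also miss their actin-poor ends.

First, put EGFP on a membrane protein that reaches the surface without causing tubules, and trace that channel in both groups. Free EGFP is a poor substitute, and membrane-anchored EGFP would need validation.

Second, find out whether you can fix at all. Record counts and lengths from the tag in both groups while alive and after fixation. Paraformaldehyde can shorten protrusions or eliminate around half, though the figure for M6a is unknown. If either measure goes down, collect your data live with rapid, low-light imaging.

Third, if the figure needs a shared dye, use red-tagged M6a and a red control with NBD-C6-sphingomyelin, which fills the tubules better but cannot be separated easily from EGFP. After 30–60 minutes in 4% paraformaldehyde, apply it at 5 µM in PBS for 1–3 hours at room temperature. Rinse gently and omit detergent.

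Fourth, test any dye yourself, because the evidence is descriptive and covers only one protein. Trace the same cells separately by dye and by tag. Divide dye count by tag count, then dye length by tag length for matched tubules, paying particular attention to the longest. If either ratio falls short of one by more than your retracing error, replace the dye or optimize and retest. Passing says nothing about fixation losses, which affect both channels.

Finally, count protrusions over 5 µm in roughly 30 cells per construct, keep every length for your distribution, and tally loose fragments separately. Scan quickly and check successive frames, as tubules can quiver even when fixed. Fix before adding antibodies against M6a, which can collapse live tubules, and avoid calling the structures filopodia, since many arise through retraction.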